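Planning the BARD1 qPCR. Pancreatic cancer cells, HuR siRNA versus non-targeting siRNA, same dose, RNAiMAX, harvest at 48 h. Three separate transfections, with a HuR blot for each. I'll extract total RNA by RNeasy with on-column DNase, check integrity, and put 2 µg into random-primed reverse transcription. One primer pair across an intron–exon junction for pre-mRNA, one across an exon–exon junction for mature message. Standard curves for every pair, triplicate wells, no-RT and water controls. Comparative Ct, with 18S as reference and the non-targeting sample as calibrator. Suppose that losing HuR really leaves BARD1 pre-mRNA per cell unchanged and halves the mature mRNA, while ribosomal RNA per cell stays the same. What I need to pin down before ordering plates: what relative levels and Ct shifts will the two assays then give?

Let's ask what each pair can amplify. The intron–exon pair sees unspliced RNA, which random priming copies, but it also sees genomic DNA. Could DNA give us a falsely steady signal? It would have to supply a sizeable share of the template, which is unlikely after DNase, and our no-RT wells test it directly. A gap of five cycles means only about 3%. The exon–exon pair needs the spliced junction, so precursor should contribute negligibly.

Next, could normalisation hide the change? We load equal RNA mass, most of it ribosomal, and ribosomal RNA per cell is constant. Equal input therefore represents about equal cell numbers, and 18S is a valid reference. It is abundant enough to cross threshold too early, so we dilute its cDNA equally across samples into the standard curve's linear range.

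With efficiencies near 100%, we expect pre-mRNA at a relative level of 1.0, with a ΔΔCt of 0, and mature mRNA at 0.5, with a ΔΔCt of +1. The mature assay comes up one cycle later after HuR knockdown, while the pre-mRNA and 18S Cts stay put. If HuR had no effect, both assays would read 1.0.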